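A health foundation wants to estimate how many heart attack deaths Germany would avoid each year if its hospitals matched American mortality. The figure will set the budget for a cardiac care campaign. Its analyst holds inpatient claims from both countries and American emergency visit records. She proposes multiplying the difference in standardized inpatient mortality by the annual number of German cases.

The American benchmark counts only people billed as inpatients. Someone who dies in the emergency department may be billed as an outpatient there, whereas Germany normally records an inpatient stay.

Suppose two systems have identical patients and outcomes. In each, E people die before admission, and N are admitted, of whom D die in hospital within 30 days. The system that bills everyone as an inpatient reports (D + E)/(N + E). The other reports D/N. Subtracting gives E(N − D)/[N(N + E)], a positive gap created entirely by billing. Multiplying by annual cases turns it into apparently avoidable deaths. When mortality is around one in twenty, omitting just one fatal case per two hundred patients hides about a tenth of deaths.

The analyst should therefore count American emergency deaths without admission with infarction listed first, and add them to numerator and denominator. She should add no transfers or live releases. After standardizing both countries to the German patients' age and sex distribution, she can multiply again and show both estimates. Even the aligned excess is not necessarily avoidable, since severity, coding, length of stay and prehospital deaths may differ.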